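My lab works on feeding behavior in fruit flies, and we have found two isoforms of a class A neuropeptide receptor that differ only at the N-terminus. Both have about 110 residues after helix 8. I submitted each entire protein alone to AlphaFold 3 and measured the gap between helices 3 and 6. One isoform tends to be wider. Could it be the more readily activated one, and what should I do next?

Find out first what is sitting in that gap. AlphaFold 3 sometimes threads a receptor's floppy C-terminus into the site meant for the G protein, which can favor an open bundle. Your isoforms might differ merely in how often this happens. Masking uncertain residues cannot correct it, because the helices were built around them.

1. Display all residues, count the models with tail in the cavity, and see whether those are the wide ones. The frequency and size of this effect are not well established, so your own count matters.
2. Shorten both inputs to the same position just past helix 8, guided by related structures and the fall in pLDDT. This is the essential step.
3. Run 20 seeds with five models each per isoform. Make sure helix 8 survives and a nearby cut behaves similarly.
4. Repeat your measurements, comparing each isoform with its full-length version and then with the other isoform.

If the difference disappears, suspect the tail. If it remains, you have a conformational hypothesis worth testing by G protein recruitment in cultured cells.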